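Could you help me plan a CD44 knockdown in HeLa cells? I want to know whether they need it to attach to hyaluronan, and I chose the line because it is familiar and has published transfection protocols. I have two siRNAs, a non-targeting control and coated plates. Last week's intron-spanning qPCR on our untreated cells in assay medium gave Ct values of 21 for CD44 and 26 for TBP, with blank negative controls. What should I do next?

Most people would simply transfect the familiar line, and here that is right. That choice fails when a line barely expresses the target, which a published knockdown does not rule out. With abundance unknown, you would first consult control samples from unrelated RNA-seq studies. Your own cells, however, put CD44 five cycles ahead of TBP under assay conditions, so there is plenty to silence. Transfect each siRNA separately alongside the control, confirm protein loss, and measure attachment. If both siRNAs give the same effect, test rescue with an siRNA-resistant construct.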